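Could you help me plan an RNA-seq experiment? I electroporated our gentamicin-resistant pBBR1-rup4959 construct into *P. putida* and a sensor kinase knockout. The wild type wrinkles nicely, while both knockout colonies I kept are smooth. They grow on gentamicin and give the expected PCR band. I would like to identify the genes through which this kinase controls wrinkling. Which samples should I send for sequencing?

Sequencing now could give you a supposed kinase regulon that merely reflects a dead cyclase. Electroporation reportedly rearranges this kind of construct, and neither resistance nor your band excludes that. Only one laboratory has described it, without a rate, so test your clones first.

1. Recover their plasmids and compare them with your stock by whole-plasmid sequencing.
2. Grow the clones without gentamicin, find sensitive colonies, and verify plasmid loss by extraction.
3. Return the construct by triparental mating, a route that reportedly preserved it. Incubate washed recipient, *E. coli* donor, and pRK600 helper together on a filter on LB agar overnight at 30°C. Select with gentamicin (50 µg/mL) plus nitrofurantoin (100 µg/mL).
4. Streak at least 50 exconjugants and tally their appearance under a stereomicroscope after 48 hours at 30°C, beside wild-type and empty-vector controls.

If all the knockout's cyclase exconjugants wrinkle, your earlier plasmid was probably faulty. If smoothness persists and complementation reverses it, submit replicate cultures of freshly mated wild type, knockout, and complemented knockout, with matching empty-vector samples.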